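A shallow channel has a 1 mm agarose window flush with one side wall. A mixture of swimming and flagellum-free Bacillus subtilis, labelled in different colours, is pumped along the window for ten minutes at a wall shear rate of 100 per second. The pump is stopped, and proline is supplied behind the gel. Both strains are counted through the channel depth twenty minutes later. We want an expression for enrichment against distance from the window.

Write each measured density as n(x) = B·L(x)·A(x), where B is bulk density, L describes loading and shared imaging effects, and A describes active redistribution. Dividing by the distant plateau removes B, giving p(x). For non-swimmers A = 1, so

p(swimmers)/p(non-swimmers) = A(x),

provided both strains share L.

That condition can fail when cells are simply loaded around a set plug. A stagnant, cell-free layer probably remains, taking t = w²/(2D) to cross. For 50 µm, swimmers need seconds and non-swimmers nearly two hours, so a swimming baseline is required.

Here the suspension swept the gel face. Liquid at distance x moves at approximately γx, where γ is the shear rate. Even 2 µm out, it travels at 200 µm/s and passes the window in five seconds. Ten minutes replaces it many times, delivering both strains alike.

The usual ratio therefore holds. Count in 10 µm bands from the gel edge, normalize each strain to its plateau, and divide swimmers by non-swimmers, whose profile should be level. Values above one indicate accumulation, and a run without proline tests its specificity.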